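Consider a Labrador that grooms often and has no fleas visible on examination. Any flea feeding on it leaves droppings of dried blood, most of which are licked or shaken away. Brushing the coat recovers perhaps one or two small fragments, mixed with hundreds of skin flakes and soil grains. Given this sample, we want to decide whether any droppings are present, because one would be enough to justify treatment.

First turn the fragment into something bigger. In oil it remains one speck among hundreds, whereas water dissolves its blood and paper spreads the colour. This plausibly explains why paper finds more traces, though the mechanism is unproven.

Paper also misses some, and material cannot be reused, so halve the dry, crust-free debris. Give half three drops of water on white blotting paper, allow ten minutes' drying, tap, and seek reddish halos. Examine half microscopically in paraffin. A solitary fragment reaches only one half, so either positive must count. Compare your paired readings to check the benefit.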